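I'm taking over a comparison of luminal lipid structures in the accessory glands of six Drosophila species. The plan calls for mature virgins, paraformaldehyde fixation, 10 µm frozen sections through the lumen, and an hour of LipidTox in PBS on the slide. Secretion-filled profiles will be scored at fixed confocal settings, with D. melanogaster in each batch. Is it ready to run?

One staining routine is being applied to an internal compartment in several species, and darkness will be read as a biological difference. That can go wrong when samples differ in how readily they let a reagent in. With intact glands, one species' wall can hold back dye that passes through another's, so a negative means nothing firm until the gland is opened.

For that to happen, though, the wall has to stand between dye and secretion. These glands are sectioned before staining. The secretion lies bare at the cut face, and the dye is pipetted straight onto it, however tight the surrounding epithelium may be. A punctured series would provide no access that the blade hasn't already given.

It's ready. I'll section, stain and score as written, and report any dark secretion as having no neutral lipid structures detectable with LipidTox.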